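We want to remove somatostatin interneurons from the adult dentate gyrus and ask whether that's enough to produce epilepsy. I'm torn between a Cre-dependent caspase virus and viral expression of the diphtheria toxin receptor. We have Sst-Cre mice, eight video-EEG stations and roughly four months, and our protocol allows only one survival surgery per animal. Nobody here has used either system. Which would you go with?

I'd use the diphtheria toxin receptor. You can inject and implant in one surgery, record a baseline, then ablate with intraperitoneal toxin. That matters because some driver mice, notably Vgat knock-ins, can seize after surgery without ablation. Sst-Cre may not, but only unablated carriers can tell you.

Start with about 200 to 300 nL per site at a titer in the low 10^12 vg/mL range, targeting dorsal and ventral hilus bilaterally. Infuse at 50 to 100 nL/min and wait five to ten minutes before withdrawing. First inject three or four pilots unilaterally, give toxin at three weeks, and compare sides ten days later for somatostatin loss and spread into CA3 and CA1. A co-injected Cre-independent reporter helps, since successfully targeted cells disappear.

Run two cohorts of eight Cre-positive littermates, randomizing half to ablation and the rest to receptor plus saline or reporter plus toxin. Allow two weeks of recovery, then record continuously through at least one baseline week, dosing and four more weeks. Compare changes from baseline between groups week by week. This only just fits if each cohort recovers while the previous stage finishes, so order virus now. Quantify cell loss in every animal, and remember that a negative result won't exclude later or infrequent seizures.

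AAV-flex-taCasp3-TEVp is my fallback. It needs no toxin, but starts killing during recovery, leaving no clean baseline, so carriers given control virus are essential. With either system, look for seizures that persist, since a transient cluster doesn't establish epilepsy. If mice seized at baseline, conclude at most that ablation worsened it.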